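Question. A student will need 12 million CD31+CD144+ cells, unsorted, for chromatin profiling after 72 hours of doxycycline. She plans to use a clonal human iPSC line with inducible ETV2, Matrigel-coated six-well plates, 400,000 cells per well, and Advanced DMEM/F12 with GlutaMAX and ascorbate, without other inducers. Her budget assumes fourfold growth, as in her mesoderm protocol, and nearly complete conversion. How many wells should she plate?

Model answer. Her assumptions give eight wells, but the calculation transfers a growth rate and a medium from one process to another, and then assumes success. Conditions that favour multiplication need not favour a change of identity, so the count can look healthy while the composition is wrong.

That is the danger here. Her medium gives only about 30% double-positive cells with ETV2 alone. It contains insulin, which reduces purity, and it may also help unconverted cells to survive, although that explanation is tentative. Even if she harvested 12 million cells, fewer than 4 million would be the right kind. Extra wells would not help, because the chromatin would still come mainly from other cells.

She should induce nearly confluent cultures in plain, insulin-free DMEM/F12, which gives over 95% purity but no net growth. That means seeding about 2 million per well, rinsing the next day, and supplying 1 µg/mL doxycycline in fresh medium daily. Six wells would merely match her target in cells plated, so she needs more. A pilot supplies the yield, calculated as viable cells harvested × double-positive fraction ÷ cells seeded. The number of wells is six divided by that yield, so if it were 0.5, she would plate twelve.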